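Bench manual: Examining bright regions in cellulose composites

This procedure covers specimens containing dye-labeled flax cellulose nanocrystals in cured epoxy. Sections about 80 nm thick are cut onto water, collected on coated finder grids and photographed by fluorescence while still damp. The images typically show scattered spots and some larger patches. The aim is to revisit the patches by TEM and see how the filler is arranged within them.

Use the standard transfer. Drying spoils a fluorescence map when crystals lie loose in water and can migrate or clump, and such suspensions should be deposited in about 1% gelatin. Here, cured epoxy already locks every crystal in place, so gelatin would only add thickness.

1. Record the finder square and section outline for each patch, because both will be recognizable in the electron microscope.
2. Finish all fluorescence imaging before TEM, since the beam damages the dye.
3. Air-dry the grid completely under a cover, so that it enters the vacuum free of water and dust.
4. Locate the recorded squares at low magnification and modest beam intensity, which limits distortion of the resin.
5. Align the images on section corners and nearby features. This works because the crystals move with the section if it shifts at all.
6. Exclude folds and tears, where local alignment is unreliable.
7. Examine each patch at higher magnification, as fluorescence cannot separate crystals closer than roughly 200 nm.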